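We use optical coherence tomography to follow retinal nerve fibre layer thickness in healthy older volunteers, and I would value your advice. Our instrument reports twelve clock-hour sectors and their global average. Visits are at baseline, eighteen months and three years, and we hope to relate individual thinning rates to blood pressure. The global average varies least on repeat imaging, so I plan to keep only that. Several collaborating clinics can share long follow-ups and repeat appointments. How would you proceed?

Keep the sectors for now. Good repeatability tells you that error is small, but you also need people to differ in their true rates. Averaging removes sector-specific change along with sector-specific noise. In cortical MRI of healthy adults, those reductions are similar enough that the mean is only about as reliable as a typical region, or slightly better. I cannot promise the same balance in the retina, so measure both sides for all thirteen outcomes.

Use follow-up images registered to baseline. From comparable eyes examined at least four times over more than four years, fit slopes in percent per year after accounting for nonlinear ageing, sex and device. Call their variance S. From appointments days to weeks apart, calculate paired percentage differences and call half their variance E.

Your visit times have squared deviations from their mean totalling 4.5, so reliability is S/(S + E/4.5), provided thinning is linear and visit errors are independent.

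Recalculate using different clinics for each component, and trust only advantages that persist. If even the best outcome is weak, lengthen follow-up before adding visits.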